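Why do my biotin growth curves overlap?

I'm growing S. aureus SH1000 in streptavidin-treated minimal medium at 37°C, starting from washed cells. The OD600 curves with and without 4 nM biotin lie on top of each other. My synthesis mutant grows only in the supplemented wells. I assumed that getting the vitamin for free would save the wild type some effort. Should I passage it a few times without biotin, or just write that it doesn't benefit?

Best answer: Repeat the comparison at 30°C before doing either. Your mutant shows that the medium is fine. A bacterium's own vitamin production can keep pace at its optimal temperature yet fall short elsewhere, so overlapping curves at 37°C don't rule out a benefit. At 30°C, biotin may trim doubling time by around a third.

Allow about 40 hours, fit ln(blank-corrected OD) against time during exponential growth, and compare doubling times as ln2/slope. Not every lab sees this, so check it in your strain and report each temperature separately.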